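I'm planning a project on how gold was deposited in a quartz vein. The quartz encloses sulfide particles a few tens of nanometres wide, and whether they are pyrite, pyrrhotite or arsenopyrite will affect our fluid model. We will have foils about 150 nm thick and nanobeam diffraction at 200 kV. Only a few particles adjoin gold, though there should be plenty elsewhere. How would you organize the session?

Start by testing, on a particle far from the gold, whether the beam can clear the quartz spots and spare the sulfide. Indexing immediately risks crediting the sulfide with quartz reflections or double diffraction. Greenalite and siderite reportedly keep diffracting after quartz fades in a chert, but for vein sulfides that is only a reason to try.

Save any quartz orientations you need before exposing, as the damage is permanent. Choose a particle whose low-dose pattern shows quartz alongside recognizable sulfide spacings. Record a timed series without changing tilt or flux, and repeat at progressively higher flux if quartz persists. Follow only the sulfide's own reflections, since double-diffraction spots disappear along with the host's. Test each sulfide type.

Reject the exposure if quartz never clears, spacings move, new ones emerge, or reflections weaken despite a small retilt. In that case, use low-dose nanobeam diffraction on particles reaching both surfaces, thinning further if needed. If the sulfide holds while quartz becomes a halo, give the particles beside the gold a similar dose and index their later patterns.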